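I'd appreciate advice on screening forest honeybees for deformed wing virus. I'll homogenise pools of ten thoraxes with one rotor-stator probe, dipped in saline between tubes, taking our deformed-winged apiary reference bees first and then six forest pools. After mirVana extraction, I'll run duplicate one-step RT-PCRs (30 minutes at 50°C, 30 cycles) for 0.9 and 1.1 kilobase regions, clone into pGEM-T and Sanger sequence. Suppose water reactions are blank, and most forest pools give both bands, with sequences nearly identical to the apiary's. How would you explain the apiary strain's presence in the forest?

My first thought is that drifting, robbing or swarming bees could carry a strain into the forest, and that nearby colonies often share very similar viruses. Before relying on that, though, I have to consider what touched the tubes.

The probe goes first into deformed-winged bees, which can carry roughly ten billion or more viral genomes each. A rotor-stator holds liquid and tissue inside its shaft, and a saline dip neither clears that nor destroys viral RNA. If even a millionth of the reference homogenate reached a forest tube, it could deliver tens of thousands of copies or more, potentially detectable in 30 cycles. I would expect much greater carryover into the first tubes, and a shared rinse would seed later ones. Intact virions would readily supply kilobase templates.

Do the controls help me? The water reactions argue against contaminated PCR reagents, but they never met the probe. Duplicate reactions share the same extract, and near-identical sequences are just what carryover predicts, with a few differences from polymerase errors captured by cloning.

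So my leading explanation is that the probe transferred the apiary virus, and these results cannot establish that it is in the forest at all. Real infection remains possible, but re-extracting the same homogenates won't settle it. I would process untouched forest bees in single-use bead tubes, away from the reference material, with buffer blanks carried through homogenisation and extraction. Only if the same sequences return with those blanks clean would I investigate spread between the sites.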